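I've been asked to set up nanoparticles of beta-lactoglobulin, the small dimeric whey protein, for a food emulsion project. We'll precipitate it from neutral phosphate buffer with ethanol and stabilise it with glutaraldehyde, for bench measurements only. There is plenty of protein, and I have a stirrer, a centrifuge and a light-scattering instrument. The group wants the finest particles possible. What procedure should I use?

I have to choose whether the hardening agent will be around while the particles are taking shape. Wherever it is, it has a chance to fasten together clusters that were only brushing past each other, so early hardening need not mean an early end to growth.

With a small recombinant tetramer, the crosslinker DTSSP gives larger particles the more of it is present during ethanol desolvation, probably for that reason. Glutaraldehyde also joins amines, and my protein is another small oligomer. Both the protein and the chemistry differ, though, so this is only a suspicion. If it holds, early addition would leave me with coarse particles that I might think were typical of whey protein.

My starting route will be to desolvate with no crosslinker, collect, redisperse and then fix. Borrowing the tetramer's conditions, I'll try 3 mg/mL protein and four volumes of ethanol at 1 mL/min, spin at 15,000 × g for 15 minutes, and sonicate into amine-free buffer before adding glutaraldehyde. Alongside, I'll make replicate batches with a low and a high dose present during desolvation, and size them all in one buffer. If the suspicion is right, the late-fixed batches should be smallest and the high early dose largest. I'll measure recovery as well. Unless the unfixed cores dissolve or the comparison contradicts me, crosslinking will come after collection.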